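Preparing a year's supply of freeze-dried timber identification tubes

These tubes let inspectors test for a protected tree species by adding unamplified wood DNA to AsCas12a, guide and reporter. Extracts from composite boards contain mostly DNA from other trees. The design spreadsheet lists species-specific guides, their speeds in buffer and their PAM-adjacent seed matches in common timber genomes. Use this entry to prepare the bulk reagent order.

1. Reassess the guide before buying. Background DNA slows guides by severalfold different amounts even at equal match counts, so the spreadsheet cannot identify the winner.
2. Inspect the first eight guide spacer bases beside the PAM. Prefer five or more purines, then low GC, because such seeds are usually delayed least.
3. Set aside pyrimidine-rich seeds, particularly uracil-rich ones, which are usually delayed most.
4. Time the finalists in a working load of other trees' DNA, since this trend is unverified in wood extracts. Order the one reaching half-plateau fluorescence first.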